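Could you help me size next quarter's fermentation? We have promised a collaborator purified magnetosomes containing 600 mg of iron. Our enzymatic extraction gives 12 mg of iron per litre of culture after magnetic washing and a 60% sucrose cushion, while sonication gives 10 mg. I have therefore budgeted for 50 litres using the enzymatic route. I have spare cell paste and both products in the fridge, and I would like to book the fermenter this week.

Before booking, repeat both extractions and count DNA-stained cells before and after lysis. Intact bacteria can survive both of your purification steps, and magnetite may represent only 25–45% of their iron, so the less effective extraction can look more productive.

If lysis is 90% and cells are recovered as well as particles, your reading would be roughly 25–45% high, and you would need about 62–72 litres. That is only a calculated scenario, so inspect many low-magnification electron microscopy fields, disrupt and repurify any product containing cells, and size the run from its new iron value.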